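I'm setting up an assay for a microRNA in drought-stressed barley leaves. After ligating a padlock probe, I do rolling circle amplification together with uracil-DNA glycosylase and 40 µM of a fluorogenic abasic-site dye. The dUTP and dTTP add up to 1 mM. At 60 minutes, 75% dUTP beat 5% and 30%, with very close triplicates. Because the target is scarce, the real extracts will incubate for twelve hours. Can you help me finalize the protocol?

Adopting 75% now would probably give you the fastest starter and a dimmer twelve-hour result. In this chemistry, high fractions hold their advantage for only about 100 minutes, and fractions under about 2% tend to be brighter after long incubation. Your close triplicates show that the first hour is reproducible, but they cannot show whether the curves cross afterward.

Here is what I would do before using any precious extract.

1. Commit to judging everything at twelve hours. This matters more than any other choice. Take 1% dUTP as your provisional recipe.

2. Using one batch of probe ligated on synthetic target, prepare 0, 0.5, 1, 2, 10 and 100% dUTP, plus your current 75%. Calculate the fraction as dUTP/(dUTP + dTTP), and keep the total at 1 mM. Hold everything else fixed. Reasonable conditions are 1 mM of each other nucleotide and 20 U/mL glycosylase at 37 °C.

3. Work out how far the dye can stretch. Potential sites are approximately the fraction multiplied by the dUTP plus dTTP consumed. At full consumption, your 40 µM dye covers the sites made at 4%, and further uracil cannot add labels. Use that only as a rough guide, since it does not predict the optimum.

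4. Collect readings throughout the twelve hours. Subtract the 0% trace from every other trace, and rank the endpoints.

5. Look for high fractions leveling off while low ones continue upward. If 0.5% finishes first, add 0.25 and 0.1%. Then replicate the best fraction and the adjacent ones.

The suspected cause is that clustered labels quench each other and weaken the duplex, though dye depletion or poorer synthesis may contribute. There is little evidence on how well the numbers transfer between systems, so measure the benefit with your probe. Repeat the series if you change the probe, enzyme, dye or nucleotide concentration.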